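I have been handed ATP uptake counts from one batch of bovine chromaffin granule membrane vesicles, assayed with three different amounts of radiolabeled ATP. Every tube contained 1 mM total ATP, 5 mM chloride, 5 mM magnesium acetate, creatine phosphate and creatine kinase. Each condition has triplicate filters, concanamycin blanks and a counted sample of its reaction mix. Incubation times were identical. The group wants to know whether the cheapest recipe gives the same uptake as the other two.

A hasty ranking by raw counts would make the cheapest recipe look worst, simply because less of its ATP carries a label. The usual conversion to nanomoles fixes that. Does the comparison need anything more?

It would if the ATP concentration differed between recipes. The best chloride concentration rises with ATP, so cutting ATP can leave a previously good buffer inhibitory. Uptake can then collapse even though most of the membrane potential remains, and I would need a chloride titration for each recipe.

But total ATP was 1 mM in every tube. Only the labeled fraction changed, so all three recipes sit at the same place on the same chloride curve, and 5 mM is about right for them. The mix also has no added sulfate, phosphate or phosphoenolpyruvate, any of which would inhibit transport. I can use the ordinary analysis.

1. I will calculate counts per nanomole for each reaction mix. At 1 mM, each microliter of the counted sample contains 1 nmol of ATP.

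2. I will subtract each recipe's own concanamycin blank from its filter counts, because background also changes with the amount of label.

3. I will calculate uptake as net counts divided by counts per nanomole, then divide by the milligrams of vesicle protein on the filter.

4. I will compare the three means and their uncertainties, including the uncertainty in the blanks. They should agree, since the transporter saw the same conditions throughout.

5. I will check whether the lowest amount of label leaves enough counts above background to resolve the differences the group normally cares about.

If the means agree and the precision is adequate, I will recommend the cheapest recipe with the buffer as it stands.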